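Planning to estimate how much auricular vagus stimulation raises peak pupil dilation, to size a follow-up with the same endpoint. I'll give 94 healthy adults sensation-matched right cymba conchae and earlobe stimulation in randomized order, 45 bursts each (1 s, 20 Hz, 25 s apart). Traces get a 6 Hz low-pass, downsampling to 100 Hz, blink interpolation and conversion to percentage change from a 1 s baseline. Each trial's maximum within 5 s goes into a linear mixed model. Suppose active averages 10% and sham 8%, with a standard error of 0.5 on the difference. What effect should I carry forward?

Taking one maximum per trial discards the shape of the response, so you could miss a longer-lasting dilation or an effect away from the peak. That would matter if the follow-up used area under the curve or a time course. You are keeping the same endpoint, however, so any effect the peak misses now will also be missed then, and it doesn't alter the number you need.

A maximum also picks up spontaneous pupil fluctuations, so both 10% and 8% probably overstate the evoked response. To manufacture your difference, the active traces would need to be considerably noisier than sham. With matched sensation, randomized order and identical processing, the inflation should be largely shared, and the follow-up will have it too.

The point that most affects sample size is whether the standard error reflects variation between people in their response to stimulation. A model with only random intercepts can understate it. Include a participant-level slope for condition, or compare with the 94 paired mean differences. Your 0.5 implies a standard deviation of about 4.8 points for those differences, which is plausible and gives no reason to suspect a problem.

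Carry forward an active-minus-sham effect of 2 percentage points of baseline pupil size, with a 95% interval of about 1 to 3. That corresponds to a paired standardized effect of roughly 0.41. With the same crossover design, trial count and processing, and a two-sided alpha of 0.05, you would need roughly 50 completers for 80% power or 65 for 90%. If you want protection against the estimate being somewhat high, planning for 1.5 points requires roughly 85 completers at 80% power, before allowing for dropouts and unusable recordings.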